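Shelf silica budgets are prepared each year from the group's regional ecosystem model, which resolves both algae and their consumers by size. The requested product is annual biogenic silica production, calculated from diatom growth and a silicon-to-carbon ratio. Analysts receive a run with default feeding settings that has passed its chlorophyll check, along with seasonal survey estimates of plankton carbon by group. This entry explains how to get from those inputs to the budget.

1. Inspect the low-prey grazing refuge first. If all consumers share it, tiny algae may crowd out diatoms despite acceptable chlorophyll, making silica production far too low.
2. Replace a shared refuge with T = a·V^0.27 mmol C/m³, starting at a = 0.012, where V is consumer volume in µm³. This is the decisive change, because it exposes small algae to grazing while sparing larger ones.
3. Sum each consumer's preference-weighted prey as F and use X = max(F − T, 0), so that only surplus food drives feeding.
4. Distribute specific ingestion, gmax·X/(X + k)·(1 − exp(−ΛX)), across prey. The maximum rate is gmax, half-saturation is k and Λ is 1 m³/mmol C. Feeding then starts smoothly.
5. Run a = 0.025 and a uniform threshold too, with other inputs frozen, to isolate the effect.
6. Select a against surveyed cross-shelf composition, succession and zooplankton-to-phytoplankton carbon, because the scaling is provisional.
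7. Convert diatom production to silica last. Flag any missing large diatom classes, since this change may not sustain them.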